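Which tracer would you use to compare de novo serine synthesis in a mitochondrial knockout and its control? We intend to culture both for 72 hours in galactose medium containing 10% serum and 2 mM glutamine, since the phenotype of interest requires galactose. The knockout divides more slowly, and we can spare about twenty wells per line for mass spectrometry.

Best answer: Your culture condition has to produce the phenotype, and your tracer has to get label into the pathway. It's easy to assume that one nutrient must do both jobs. But a nutrient that supplies the precursor slowly gives little signal, while a fast outsider can deliver plenty before a long-established condition has time to unwind.

In your medium, glutamine labels 3-phosphoglycerate poorly even over days, and galactose is slow to enter glycolysis. Exchanging the medium to introduce either also disturbs the cells. You could end up unable to distinguish a blocked pathway from a normal one.

Use glucose, for minutes only. Seed the knockout more densely so that numbers match at harvest, and complete the 72 hours in unlabeled galactose. Spike concentrated [U-¹³C₆]glucose straight into each well, at the lowest dose that labels 3-phosphoglycerate well in a pilot. Quench three wells per line at 10 minutes and three at 30.

For each metabolite, correct for natural abundance and divide M+3 by the sum of M+0 through M+3. Similar 3-phosphoglycerate labeling with less in phosphoserine and serine points to a downstream block. Keep three wells unpulsed, too: accumulated 3-phosphoglycerate and depleted products there would support a block that predates your spike.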